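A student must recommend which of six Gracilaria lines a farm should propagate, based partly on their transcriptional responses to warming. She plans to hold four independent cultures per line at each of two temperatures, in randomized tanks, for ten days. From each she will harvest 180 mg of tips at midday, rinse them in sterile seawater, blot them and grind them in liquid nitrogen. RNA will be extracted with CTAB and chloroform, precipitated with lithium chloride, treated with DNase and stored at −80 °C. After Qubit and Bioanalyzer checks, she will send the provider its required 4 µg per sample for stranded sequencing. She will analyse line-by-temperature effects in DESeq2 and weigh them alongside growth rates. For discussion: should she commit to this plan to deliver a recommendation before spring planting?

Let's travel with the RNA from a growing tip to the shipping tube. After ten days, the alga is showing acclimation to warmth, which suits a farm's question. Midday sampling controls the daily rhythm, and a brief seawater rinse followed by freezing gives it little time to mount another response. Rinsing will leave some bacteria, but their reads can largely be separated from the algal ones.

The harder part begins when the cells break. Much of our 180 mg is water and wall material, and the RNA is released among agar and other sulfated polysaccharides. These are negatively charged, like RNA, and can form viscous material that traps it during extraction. Would CTAB, with its lengthy handling and precipitation, get more RNA through than a quick column? Chemistry alone cannot tell us. Experimental results in agar-producing reds suggest that CTAB and lithium chloride usually recover about 2 µg or less from this mass, whereas guanidine lysis and silica recover around 10 µg despite the agar. Her plan therefore risks missing the required 4 µg.

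Few species have been examined, so she should check now. One batch of powdered spare tips, split into six 180 mg portions, gives three extractions by each method, including DNase. If the columns comfortably exceed 4 µg with a 28S/18S ratio of at least 1.0, the matter is settled. If only CTAB passes, her material is an exception and she can keep it. If neither passes, the warming trial must wait.

She should plan on an ordinary guanidine-based plant RNA column kit for all 48 samples, and commit once that check passes.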